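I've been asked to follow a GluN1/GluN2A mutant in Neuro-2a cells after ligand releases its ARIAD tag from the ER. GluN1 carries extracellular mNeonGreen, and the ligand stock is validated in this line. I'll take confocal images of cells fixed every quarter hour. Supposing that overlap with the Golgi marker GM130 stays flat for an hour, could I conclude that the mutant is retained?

Dead ligand is the obvious worry, but the stock is validated. What bothers me is equating few occupants with few arrivals, when anything that leaves promptly is undercounted. Mouse lymph nodes can hold fewer T cells during an unrestrained response than a suppressed one, probably because the cells are freer to go. If my receptors leave the Golgi as readily, I could label a healthy mutant defective.

So no. In HEK293 cells, even wild-type GluN1/GluN2A can stay flat against GM130 yet reach the surface within an hour, while GluN1/GluN3A shows a Golgi rise. Its route is unresolved and the literature is mixed, so I must try both readouts on wild type in Neuro-2a. Provided that it surfaces on time, I'll compare the mutant with it at 60 minutes, with and without ligand, using unpermeabilized anti-mNeonGreen staining divided by native fluorescence.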